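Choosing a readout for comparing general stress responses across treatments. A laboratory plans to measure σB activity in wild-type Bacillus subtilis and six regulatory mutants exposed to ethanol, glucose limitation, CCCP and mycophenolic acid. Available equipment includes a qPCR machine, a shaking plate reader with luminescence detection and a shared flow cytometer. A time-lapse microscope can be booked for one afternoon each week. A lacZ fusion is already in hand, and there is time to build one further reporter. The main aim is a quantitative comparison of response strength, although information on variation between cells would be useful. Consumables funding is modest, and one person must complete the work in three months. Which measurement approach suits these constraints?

I would build a σB-dependent fusion to a stable, fast-folding GFP and measure it by flow cytometry, with a small qPCR check. That gives both response strength and variation between cells at little cost per sample.

Integrate a well-characterised promoter, such as that of ctc, in single copy at the same locus in all seven strains. Allow a month for construction and pilots, using the lacZ fusion meanwhile to find doses and times. Reasonable starting points are 4% ethanol, growth to exhaustion on 0.05% glucose, and titrations of CCCP and mycophenolic acid that slow growth without stopping it.

Treat cells in defined medium at an OD600 of about 0.3 and sample at 0, 30, 60 and 90 minutes, timing glucose samples from when growth stops. CCCP acts within minutes and transiently, but mycophenolic acid works indirectly, by depleting guanine nucleotides, and its response can take hours to build, so that schedule would make it look falsely weak. Sample it at about 0, 3, 6 and 8 hours instead, diluting treated and vehicle cultures into matching medium to keep them exponential. Timing varies with dose and medium, so confirm the plateau in your pilot. Three or four biological replicates come to roughly 600 samples, including vehicle controls. Stop translation, allow the GFP to mature, and fix the cells so they can be run in batches. Collect about 20,000 events, gating out chains, and include reporter-free and sigB deletion controls.

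The main trap is that these treatments alter translation and growth, so equal σB activity need not give equal fluorescence. Compare each mutant with wild type within a treatment, at its peak or plateau, and confirm the ranking between treatments by qPCR in wild type at about 5, 15 and 30 minutes (over several hours for mycophenolic acid), using two validated reference genes.

The other options suit narrower purposes:

- The lacZ fusion, assayed in microplates, is the best fallback if cloning stalls or cytometer access is poor, although it gives only population averages.
- Luciferase offers the easiest kinetics, but light output depends on energy metabolism, which CCCP and glucose limitation disturb directly.
- Using qPCR throughout would be the most direct approach, but it is too costly and laborious for the whole panel.
- Microscopy is best saved for one or two conditions where flow shows a broad or split population and you want to know whether cells are pulsing.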